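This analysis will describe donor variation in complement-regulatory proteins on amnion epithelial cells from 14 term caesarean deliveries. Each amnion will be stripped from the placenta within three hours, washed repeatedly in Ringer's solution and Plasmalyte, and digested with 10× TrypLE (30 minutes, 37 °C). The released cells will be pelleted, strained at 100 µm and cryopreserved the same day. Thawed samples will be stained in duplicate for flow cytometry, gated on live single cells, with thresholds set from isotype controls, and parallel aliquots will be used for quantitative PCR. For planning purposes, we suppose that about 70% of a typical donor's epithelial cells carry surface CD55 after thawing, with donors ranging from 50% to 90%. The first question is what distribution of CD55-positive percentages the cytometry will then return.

I need to check whether the cells in the gate are the ones the 70% describes. Gating on live singlets works directly for a uniform suspension such as a cell line, because nearly every event is the intended cell type. A tissue digest may not meet that condition, and amnion has stromal cells beneath its epithelium.

However, those cells are sparse and embedded in collagen below a basement membrane, and releasing them normally takes collagenase. Thirty minutes of TrypLE should mainly lift the epithelium, leaving contamination at roughly a few percent. Even if 5% of events were stromal and all lacked CD55, 70% would become 66.5%. Pulling it down to 50% would require nearly 30% contamination, which is unlikely here. Stromal cells can also express CD55, making the shift smaller still.

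I also wonder about isotype thresholds, which work best on cells such as lymphocytes with low background and well-separated staining. Amnion epithelial cells are larger and more autofluorescent, so some dim positives could fall below the threshold. But the isotype is measured on the same cells, dead cells are excluded, and a bright, titrated antibody should keep that loss small relative to a 40-point donor range.

Could digestion or freezing remove CD55? That might matter when extrapolating to intact amnion, but the planning figure already describes surface protein after thawing, so I should not subtract such losses again.

I therefore expect the cytometry to return approximately the assumed distribution, centred near 70%, with donors spanning about 50% to 90% and perhaps reading a few points low. With only 14 donors, the observed extremes may fall somewhat inside that range. Duplicates should agree within roughly a few points, so most of the spread will reflect real differences between donor preparations.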